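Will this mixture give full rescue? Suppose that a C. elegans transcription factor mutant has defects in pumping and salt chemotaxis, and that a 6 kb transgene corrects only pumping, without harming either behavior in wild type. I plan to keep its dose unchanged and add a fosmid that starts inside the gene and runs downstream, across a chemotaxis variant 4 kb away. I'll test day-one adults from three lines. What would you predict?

Best answer: Overexpression is the stock objection with transcription factors, but wild-type animals tolerate your dose.

What catches my eye is that you are extending an incomplete construct only in the direction of a known variant. Variants show where regulation differs, and can't show where it ends, because required elements needn't vary at all. Your fosmid supplies plenty of downstream DNA, while the upstream side remains as short as before. I suspect that pumping will recover and chemotaxis won't, which you might misread as evidence that the variant acts on another gene.

Rescue can need DNA well outside the mapped interval, potentially on the opposite side. At exp-1, adding a fosmid to the compact gene doesn't restore social behavior, whereas about 70 kb spanning both flanks does, probably through additional enhancers or reduced silencing. One locus can't settle yours, so make the comparison. Inject overlapping fosmids covering 25–40 kb upstream and downstream, at roughly 10 ng/µL each with a marker. Alongside, test each fosmid, the compact gene and the marker alone, scoring both phenotypes in three lines each. If chemotaxis returns only with the full span, shorten one end at a time until you lose it.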